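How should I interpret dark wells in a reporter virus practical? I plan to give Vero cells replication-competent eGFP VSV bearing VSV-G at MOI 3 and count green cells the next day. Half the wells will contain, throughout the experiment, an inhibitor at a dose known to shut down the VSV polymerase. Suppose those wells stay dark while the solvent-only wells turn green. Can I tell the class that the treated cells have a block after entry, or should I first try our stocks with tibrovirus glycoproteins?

You can tell them that, and the other stocks can stay in the freezer.

Other envelopes matter when a cell line resists VSV-G for no known reason. Untreated SNB-75 cells, for example, resist VSV-G but are efficiently infected by the same core bearing Beatrice Hill virus G. Calling that line blocked after entry would be a mistake, because it supports the core perfectly well once another glycoprotein delivers it.

Your treated wells, however, contain a polymerase inhibitor. The eGFP gene has to be transcribed by the VSV polymerase, whichever glycoprotein brings the particle in. With that enzyme shut down, a block after entry is present regardless of anything else the compound might do. Swapping envelopes would only give you more dark wells.

Set the positive gate on uninfected cells, check that the treated monolayers look healthy, and record the percentage of green cells with and without inhibitor. The solvent-only wells show that the stock and cells work. Then present the treated wells as your example of a post-entry block.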